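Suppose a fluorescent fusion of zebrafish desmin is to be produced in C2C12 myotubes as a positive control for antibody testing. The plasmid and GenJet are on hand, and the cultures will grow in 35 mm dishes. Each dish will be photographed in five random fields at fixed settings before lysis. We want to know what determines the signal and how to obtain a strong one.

As a rough accounting, myotube signal equals the number of myotubes, times the fraction expressing, times the signal from each expressing myotube. Delivery that spoils fusion therefore lowers the product even if DNA gets in. The manufacturer's suspension transfection has that defect. Transfecting finished myotubes preserves their number but gives little expression. DNA must consequently enter attached myoblasts that are ready to fuse, which means about 95% confluence.

Next, the complexes should form concentrated, yet the cells must stay covered. This calls for two 200 µL portions of serum-free DMEM. One holds 2 µg plasmid and 8 µL GenJet for 15 minutes. The other replaces the growth medium just before the first is dripped in.

Finally, fusion should be triggered promptly. Follow 20 minutes at 37°C with 2 mL growth medium, and move to differentiation medium after 3.5 hours. That interval is a practical choice that this reasoning does not fix.

Desmin has not been validated this way. Verify elongated myotubes, track fluorescent area multiplied by total intensity over several days, and confirm by blotting.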